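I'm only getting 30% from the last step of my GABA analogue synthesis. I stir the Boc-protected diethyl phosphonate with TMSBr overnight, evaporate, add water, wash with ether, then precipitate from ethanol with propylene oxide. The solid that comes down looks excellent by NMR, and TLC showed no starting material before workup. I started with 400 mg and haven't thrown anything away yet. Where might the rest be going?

Most of it is probably in the ethanol mother liquor, either because leftover water keeps the zwitterion dissolved or because some is still the soluble hydrobromide. First check that your yield allows for losing Boc and both ethyls (156 g/mol), since 400 mg may give only about 200 mg in theory.

Evaporate portions of the liquor and ether wash and run proton and phosphorus NMR, ideally with an internal standard. Also dilute a few drops of liquor with water: a pH around 1 to 2 suggests remaining HBr.

If the liquor contains product, concentrate it in the hood (propylene oxide is volatile and carcinogenic) and coevaporate twice with absolute ethanol. Redissolve in 2 to 3 mL, add about 1 mL of propylene oxide dropwise, seed with your first crop and refrigerate overnight. Dry the crude the same way next time.

Remaining OCH2 signals near 4 ppm suggest monoester, which hides on the TLC baseline. Dry it thoroughly and repeat with 6 to 8 equivalents of fresh TMSBr. Surviving Boc, particularly in the ether, needs an hour in TFA/dichloromethane. New methyl doublets may just be bromopropanol, but with extra phosphorus peaks they suggest epoxide adducts, so shorten that treatment. An ethyl quartet near 3.1 ppm suggests N-ethylation by the released ethyl bromide, in which case try including 3-mercaptopropyl silica and triethylamine (3 to 4 equivalents each) in the next run to trap it.

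If no second crop forms, load the residue onto acid-form Dowex 50, wash with water and elute with 1 to 2 M ammonia, checking all fractions with ninhydrin.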